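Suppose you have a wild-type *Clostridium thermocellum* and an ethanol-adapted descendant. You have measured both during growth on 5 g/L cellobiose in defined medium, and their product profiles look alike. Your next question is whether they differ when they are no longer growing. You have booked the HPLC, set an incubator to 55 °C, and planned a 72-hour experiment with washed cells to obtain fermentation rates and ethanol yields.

Most of you would stop growth by removing urea. Expect fermentation to stall after a day if you do, leaving about half the sugar. We suspect, without proof, that pyruvate-forming enzymes need the ammonium.

So leave urea in and make sulfur run out. Omit sodium sulfate, replace other bulk sulfates with chlorides, and reduce cysteine tenfold to 0.01 g/L. Exclude oxygen carefully, because you now have little reductant. Washed cells starting at OD600 0.6 to 0.7 will double about once, and the beginning of their plateau is your time zero. Run complete-medium and sugar-free controls alongside.

Measure cellobiose, glucose, ethanol, acetate and lactate. Released glucose has not been fermented, so subtract half its moles from the moles of cellobiose consumed. Divide ethanol formed by that figure for yield. Divide that figure, per liter, by biomass concentration and time for specific rate. Report successive intervals, because rates fall fast at 55 °C.

This recipe has had little testing across strains, so verify that both of yours keep fermenting beyond day one.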